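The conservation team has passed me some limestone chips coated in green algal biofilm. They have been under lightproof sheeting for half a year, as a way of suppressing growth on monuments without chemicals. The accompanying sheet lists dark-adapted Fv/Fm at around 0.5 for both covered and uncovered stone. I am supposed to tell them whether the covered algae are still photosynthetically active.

Ordinarily I'd read matching ratios as matching activity, but Fv/Fm can survive prolonged darkness after measurable electron flow has gone. I could wrongly dismiss the sheeting as useless.

I'll run rapid light curves on both sets of chips, equally moistened, brightening in 20-second steps until the uncovered film saturates. Each step's light-adapted yield, (Fm′ − F)/Fm′, times half the irradiance gives relative electron transport. I'll call the covered film active only if that is measurable, though its absence wouldn't prove a kill. Without curves, all I can report is lingering variable fluorescence.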